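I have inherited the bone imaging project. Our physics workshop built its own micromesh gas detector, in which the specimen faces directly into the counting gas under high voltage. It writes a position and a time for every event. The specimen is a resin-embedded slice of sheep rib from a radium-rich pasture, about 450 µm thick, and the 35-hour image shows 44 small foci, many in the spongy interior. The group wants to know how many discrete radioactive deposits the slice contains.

Reporting 44 deposits could mean counting holes in the resin as radium. Spongy bone can trap air during embedding, and in slices thicker than about 100 µm, surface pockets can produce weak hotspots, probably by electrical discharge. Our detector is homemade, but it also exposes the specimen to gas and high voltage. Spectra will not reliably sort this out, and shifting the slice would simply carry the pockets along.

The event times are my best evidence, so I will work in this order.

First, I will extract the times for every focus, however bright, split the whole run into 25 bins of 84 minutes, and plot each bin's share of that focus's counts. The opening hours must stay in because they reveal the pockets.

Next, I will read the curves. Long-lived activity is steady. A pocket tends to climb for roughly 4–10 hours and then plateau, while dust and electronic discharges tend to fade. Either artifact can be erratic. A short-lived nuclide would fall exponentially according to its half-life. The timing may differ on our instrument, which I can check with a bubbly resin blank.

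To allow for noise, I will calculate χ² = Σ(n − m)²/m, with n the raw bin counts and m their mean, merging bins until m exceeds five. The reference chi-square distribution has one fewer degree of freedom than there are bins. A flat trace with few counts settles nothing.

Then I will overlay an electron micrograph, looking for rising signals over voids, and map the elements at steady foci. Trace radium may escape mapping, so a missing match is no reason for rejection. If doubts remain, I will polish below 100 µm, blow off dust and reacquire, accepting that real deposits may be lost.

Finally, I will list steady, probably artifactual and unresolved foci separately, with the thickness, noting that alphas reveal only shallow deposits.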